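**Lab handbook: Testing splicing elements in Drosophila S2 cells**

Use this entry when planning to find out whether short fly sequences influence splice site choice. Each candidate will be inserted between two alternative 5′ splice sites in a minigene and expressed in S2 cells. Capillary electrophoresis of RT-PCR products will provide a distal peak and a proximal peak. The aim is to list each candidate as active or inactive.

1. Build six to nine unrelated, length-matched controls. In human 293T cells, "neutral" inserts disagree, so one alone can misclassify candidates. Treat this as something to check in flies.
2. Screen them against exonic enhancers, silencers and conserved intronic motifs, since exonic screening alone can leave active inserts.
3. Transfect everything together in triplicate for comparability, and calculate distal / (distal + proximal).
4. Plot each control separately. This displays disagreement, although improved accuracy is undemonstrated.
5. Judge candidates against the controls' average, spread and most suppressive member. That last comparison can lose weak suppressors, so mark those failing only it as tentative.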